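An N-glycoprotein doublet on an immunoblot can survive phosphatase alone and PNGase F alone, yet collapse into one band with both. It is usual to try the enzymes separately and, if two bands remain, to blame cleavage or O-glycosylation. That inference is unsafe. Showing that the phosphatase works on a control substrate does not rescue the inference, because it does not establish activity on your target.

Run the double digest alongside the single ones, at the cost of one extra reaction and lane.

1. Collect lysate and, for a secreted protein, conditioned medium cleared by centrifugation. A workable starting point is to collect medium at 48 hours.
2. Split each sample four ways: untreated, phosphatase, PNGase F, and both enzymes.
3. Digest according to the supplier's protocols. As general precautions, match denaturation and buffers across aliquots, include protease inhibitors, and deglycosylate first.
4. Immunoblot the aliquots side by side, using a gel that resolves the smaller, deglycosylated forms.
5. Compare each doublet across the four lanes, especially PNGase F alone against both enzymes. Merging only with both suggests phosphorylation, though mobility is an indirect readout.

Why the combination works is unsettled. Glycans may mask the effect of phosphatase, or the denaturation and buffers used for PNGase F may simply let the phosphatase act. The double digest is useful in either case.

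To check a collapse in a different system, repeat the double digest with a phosphatase inhibitor such as orthovanadate, which should preserve the doublet if dephosphorylation is what merges it. If no digest merges the pair, examine cleavage or O-glycans next.

The collapse with both enzymes occurs for one doublet of MYC-tagged human FJX1 overexpressed in HEK293T cells, in both lysate and medium, using Antarctic phosphatase. Another doublet of the same protein merges with PNGase F alone, so judge each pair separately. Endogenous FJX1, other cells, other glycoproteins and other phosphatases are untested, so treat negative single digests there as inconclusive, without assuming that the double digest will merge the bands.

By default, include the PNGase F plus phosphatase lane before concluding against phosphorylation as the source of a glycoprotein doublet.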